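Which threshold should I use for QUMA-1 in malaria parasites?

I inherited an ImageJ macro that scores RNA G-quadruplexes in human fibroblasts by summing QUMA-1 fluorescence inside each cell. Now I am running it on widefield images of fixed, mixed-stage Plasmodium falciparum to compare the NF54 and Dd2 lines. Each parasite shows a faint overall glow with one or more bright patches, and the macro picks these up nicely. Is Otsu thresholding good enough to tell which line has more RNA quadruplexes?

An image like yours forms when dye lights up at its binding sites, and in this organism those sites seem to include plenty of DNA. Your bright patches may well be nuclei. Much of the QUMA-1 signal in fixed parasites is lost with DNase and only some with RNase, so a sum that works for fibroblasts will exaggerate RNA here with any threshold.

The suspected reason is that the genome is about 81% A/T, with canonical quadruplex motifs clustered at telomeres, which could overwhelm sparse RNA structures in a tiny cytoplasm. That explanation is unproven, and the observation itself rests on little evidence, with no number you can subtract. Here is how to check your lines.

1. Make matched fixed, permeabilised slides of each. Digest one with DNase at about 0.12 U/µl and another with RNases A and T1, for 60 minutes at 37°C. These two matter most. Also include a buffer-only slide, a double digest and an unstained slide.

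2. Label all except the last with 1 µM QUMA-1 plus DAPI. Use DAPI to see whether the patches are nuclear and to make sure DNA digestion succeeded.

3. Change the macro to output nuclear and cytoplasmic values wherever your optics permit. Sort parasites by stage, since a culture with more schizonts has more DNA per parasite and could look brighter for that reason alone.

4. Get a rough fraction removed by each enzyme from (buffer-only − digested)/(buffer-only − unstained). If the double digest still glows above background, suspect nonspecific binding or inadequate digestion.

5. Compare NF54 with Dd2 only on signal that is both RNase-sensitive and DNase-resistant. Even that represents candidate RNA quadruplexes in fixed material.

Switching to the BG4 antibody will not solve this, as it recognises DNA quadruplexes too. If the existing images are all you have, present them as dye intensity with a probably large DNA component, and do not rank the lines by RNA quadruplex content.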